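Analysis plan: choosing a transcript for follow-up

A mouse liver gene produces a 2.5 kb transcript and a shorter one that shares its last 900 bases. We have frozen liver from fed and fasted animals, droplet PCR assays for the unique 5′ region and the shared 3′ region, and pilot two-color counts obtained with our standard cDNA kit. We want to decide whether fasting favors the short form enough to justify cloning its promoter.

The decision depends on whether 3′-only droplets really contain short transcripts. Standard kits often include random hexamers, which split long transcripts into separate cDNAs and inflate the apparent short form. We will replace the pilot counts as follows.

1. We will extract RNA cold without vortexing, aiming for an integrity number above 9 in both groups, since unequal degradation could mimic a fasting response.
2. Crucially, we will copy 500 ng of DNase-treated RNA in a tube using SuperScript IV and one gene-specific primer just downstream of the shared amplicon. This can preserve linkage over nearly 3 kb.
3. We will partition cDNA with under 20% of droplets positive. Long copies per droplet approximate −ln(1 − f), where f is the double-positive fraction of all droplets. Subtracting these from total 3′ copies gives short copies. A long share that falls on dilution suggests chance co-occupancy.

Both one-step and two-step workflows can make intact RNA look fragmented, and laboratories differ for unexplained reasons. Before comparing groups, we will test full-length DNA, then synthetic RNA checked by electrophoresis. Cloning will proceed only if these controls pass and fasting raises the short share.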